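Dear Ines,

A tube of purified protein can be plentiful and yet mostly lack the phosphate it was made to carry. Bacteria engineered to insert phosphoserine at a stop codon, if they lack the termination factor RF1, can fill the position with an ordinary amino acid. The yield hides the failure.

Lamins, which mesh together beneath the nuclear membrane, can be just as deceptive. A mutant that assembles badly may still sit at the nuclear rim, held by its lipid anchor. In both cases a substitute process delivers the thing being scored.

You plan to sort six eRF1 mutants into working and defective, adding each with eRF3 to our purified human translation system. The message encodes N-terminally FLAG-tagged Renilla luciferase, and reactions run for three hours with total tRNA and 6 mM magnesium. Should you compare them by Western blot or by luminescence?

Light is your equivalent of yield or rim staining: it says nothing about how a chain ended. Your substitute is probably a mismatched tRNA, which eventually reads the stop codon and lets the ribosome continue. A dead mutant could therefore pass as healthy. You can't remove tRNA as one removes a lipid anchor, so examine the product, as the phosphoserine workers must.

Choose the blot. Even omitting both release factors can leave luciferase activity nearly intact, while longer products appear. Labs differ on this, so first compare wild-type and factor-free reactions in our mixture. Allow 0.11 kDa per codon to the next in-frame stop, and pick a gel that resolves that extension. Treat an aliquot with RNase A to exclude attached tRNA, then judge each mutant by the longer bands that remain.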